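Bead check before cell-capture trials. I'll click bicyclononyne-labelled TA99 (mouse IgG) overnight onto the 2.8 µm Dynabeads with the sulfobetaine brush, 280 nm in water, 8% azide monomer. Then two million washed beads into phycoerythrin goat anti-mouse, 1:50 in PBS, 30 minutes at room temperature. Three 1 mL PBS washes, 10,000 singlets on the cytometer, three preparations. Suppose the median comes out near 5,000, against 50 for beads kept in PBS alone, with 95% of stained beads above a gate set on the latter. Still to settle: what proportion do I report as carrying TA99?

The PBS-only beads tell me about autofluorescence, so I need to consider whether the fluorescent secondary could stick to the coating without TA99. To explain the median, sticking would have to produce a hundred times the background. A hydrated sulfobetaine brush strongly resists protein adsorption, 280 nm is many times an antibody's size, and 8% azide monomer leaves it overwhelmingly zwitterionic. The salt in PBS should, if anything, improve its hydration. I could imagine a shift from 50 to roughly 100 or 200, but 5,000 is unlikely. Such a shift would affect only the classification of beads near the gate, far below the typical bead.

Could the stain run out? Each core has about 25 µm² of surface, so two million offer roughly 0.5 cm². An IgG monolayer on that is about 0.1 to 0.2 µg. Assuming 100 µL of stain from a 0.2 to 0.5 mg/mL stock, I have 0.4 to 1 µg of secondary. That is adequate, and heavier loading within the brush would limit brightness without making coated beads negative.

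Free stain should not matter either. Leaving roughly 20 µL at each 1 mL wash dilutes it about 100,000-fold over three washes, while bivalently bound secondary should mostly stay attached.

I would report about 95% of singlet beads as carrying detectable TA99, giving the spread across the three preparations and the roughly hundredfold median shift, and stating that the gate was set on unstained beads. TA99-free brush beads stained with secondary would refine that gate, but I expect little change if the stained beads form one bright peak. The remaining 5% are below the detection threshold and are not necessarily bare.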